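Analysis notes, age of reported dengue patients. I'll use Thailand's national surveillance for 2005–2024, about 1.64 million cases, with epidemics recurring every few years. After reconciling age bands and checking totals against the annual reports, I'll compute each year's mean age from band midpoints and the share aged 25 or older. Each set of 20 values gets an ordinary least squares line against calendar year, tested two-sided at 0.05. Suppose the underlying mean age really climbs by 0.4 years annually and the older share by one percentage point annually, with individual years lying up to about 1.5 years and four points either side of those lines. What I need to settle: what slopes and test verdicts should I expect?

Your precision comes from the 20 annual values and their scatter. Across 2005–2024, the assumed trends add 7.6 years and 19 percentage points. If your stated limits correspond to residual standard deviations of roughly 0.9 years and 2.3 points, the slope standard errors are about 0.035 and 0.09, giving t statistics near 11 against a threshold of 2.10.

The main concern is that epidemic cycles could correlate neighbouring residuals and make those standard errors too small. They would need to be understated about fivefold to change either verdict. A lag-one correlation of 0.5 inflates them only about 1.7-fold, and cycles lasting a few years largely cancel over two decades. Even the most adverse arrangement within your limits, with the first decade all high and the second all low, leaves positive slopes of about 0.17 years and 0.4 points. Autocorrelation could therefore alter your intervals, but it is very unlikely to alter the conclusion.

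You should expect slopes near 0.4 years of age per year and one percentage point per year, with rough 95% intervals of 0.33 to 0.47 and 0.8 to 1.2. Both tests should clearly reject a zero slope, with p well below 0.001, supporting a rise in the age of reported dengue patients.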